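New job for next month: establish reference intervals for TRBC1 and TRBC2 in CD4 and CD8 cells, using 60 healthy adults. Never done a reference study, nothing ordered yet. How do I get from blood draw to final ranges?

I would run one fixed whole-blood assay and report the central 95% interval separately for CD4 and CD8 cells. Sixty donors falls short of the 120 that CLSI EP28 recommends for nonparametric limits, so plan on its robust method.

- Confirm ethics approval and order now. You need TRBC1 (JOVI.1), TRBC2, CD3, CD4, CD8, CD45, TCR gamma/delta, viability dye, lysis buffer and compensation beads. Buy about 100 tests, with both TRBC antibodies on bright fluorochromes, but try a small TRBC2 vial first. Some clones, including SAM.2, can miss dim cells and bias your ranges. Performance varies between labs, so check yours in the pilot.
- Recruit across ages and sexes, excluding recent infection, immunosuppression, autoimmunity and blood cancers. Line up a few spare donors.
- Pilot on five donors. Titrate antibodies, check staining order because CD3 and TRBC antibodies can interfere, and test triplicates and storage for 24 and 48 hours. Require two distinct TRBC clusters with at most a few percent double-negative alpha/beta cells, or try another TRBC2 reagent. Failing that, report TRBC2 as inferred from TRBC1-negative alpha/beta cells, provided TRBC1 gives two clean peaks. Then lock the protocol.
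- Draw EDTA blood and stain 100 µL within 24 hours, typically for 20 minutes at room temperature in the dark. Lyse, wash and aim for 10,000 events in each subset. Spread donors across runs, with a frozen control in each.
- Gate live, single, CD3-positive lymphocytes, exclude gamma/delta cells, then plot TRBC1 against TRBC2 within each subset. Expect roughly 40% TRBC1, usually slightly lower and more variable in CD8 cells. The two percentages should total nearly 100%, which is a useful staining check. Rescaling them to 100% does not correct for missed cells.
- Inspect the distributions, applying exclusion rules written beforehand. Small CD8 clones are common in healthy older people, so review the plots before discarding any outlier.
- Calculate limits for both percentages and the log-transformed TRBC2:TRBC1 ratio, then back-transform the ratio. MedCalc or the R package referenceIntervals gives robust limits with bootstrap 90% confidence intervals. You have too few donors to split by age or sex.

If the confidence intervals are too wide to be useful, extend to 120 donors. Alternatively, a published interval from a comparable method, including the same antibody clones, can be verified with 20 donors, allowing at most two outside it. For diagnostic use, also test known clonal and reactive samples, because falling outside a healthy range does not establish clonality.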